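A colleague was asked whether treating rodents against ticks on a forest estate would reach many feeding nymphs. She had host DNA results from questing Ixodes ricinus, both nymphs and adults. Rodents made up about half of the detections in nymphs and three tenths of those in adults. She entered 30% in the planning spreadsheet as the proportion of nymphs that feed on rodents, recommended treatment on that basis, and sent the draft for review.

The recommendation treats every adult detection as a nymphal meal. Larval host DNA can survive two molts and may be detected about as often as the later meal. An adult containing only rodent DNA could therefore have fed on a mouse as a larva and on an undetected deer as a nymph.

Relabel the adult results "larval or nymphal meal, stage unresolved," keeping two-host results where controls are clean and cross-reactions are excluded. Then calculate the approximate nymphal share as (A − fL)/(1 − f). Here A is the rodent share in adults, L is that in questing nymphs, and f is the unknown larval fraction of adult detections. Assuming comparable cohorts and detectability, the answer is 30% at f = 0, 10% at f = 0.5, and zero at f = 0.6. Exclude any f that makes a host's share negative.

The case for treatment does not hold across that range. Evidence on carryover is limited and differs between labs, so check directly by counting nymphs on local rodents and other hosts before committing.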